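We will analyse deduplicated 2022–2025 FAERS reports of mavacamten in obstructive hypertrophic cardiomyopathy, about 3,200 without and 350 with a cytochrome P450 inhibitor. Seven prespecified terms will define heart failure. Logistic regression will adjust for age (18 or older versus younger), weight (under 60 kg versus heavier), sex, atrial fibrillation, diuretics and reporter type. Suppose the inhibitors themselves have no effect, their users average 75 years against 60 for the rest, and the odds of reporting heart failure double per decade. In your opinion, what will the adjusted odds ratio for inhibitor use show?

I picture a typical inhibitor user taking her mavacamten. She is 75, and as the drug eases contraction over hours and weeks, her stiff ventricle has less reserve than that of a 60-year-old. By assumption, the inhibitor adds nothing. If she becomes breathless and someone files a report, she carries those extra fifteen years into the database. But when she reaches the regression, she is recorded only as "18 or older", exactly like the younger patient.

That makes me wonder whether age is being adjusted at all. Mavacamten is an adult drug, so almost everyone will fall on the same side of the cutoff, and the variable will carry almost no information. Broad categories can be harmless when the groups are similar within them, but here the gap is a decade and a half. With the odds doubling per decade, that multiplies them by 2 to the power 1.5, or about 2.8. The crude weight split bothers me much less, since I have no comparable imbalance or gradient to attach to it.

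Could her other characteristics stand in for her age? She is more likely to have atrial fibrillation and take a diuretic, so those terms may absorb some of the difference. To remove it, though, they would have to capture nearly all of the age effect, and two incompletely reported yes-or-no variables are very unlikely to do that.

So I expect a spuriously raised adjusted odds ratio, roughly 2.5 and up to about 2.8, although the true value is 1. With 350 exposed reports and a reasonably common outcome, its confidence interval will probably exclude 1 and look like a convincing drug interaction. I would model age continuously, preferably with a spline, do the same for weight, and check that the groups overlap in age. Under these assumptions, the estimate should then fall to about 1.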